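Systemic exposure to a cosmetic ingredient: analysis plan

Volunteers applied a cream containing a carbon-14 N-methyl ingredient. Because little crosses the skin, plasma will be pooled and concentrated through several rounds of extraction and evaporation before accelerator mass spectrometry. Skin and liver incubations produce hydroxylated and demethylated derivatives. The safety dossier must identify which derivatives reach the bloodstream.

No derivative will be declared absent from concentrated extracts alone. Processing can turn a hydroxylated derivative into the expected demethylated one while radioactivity recovery stays high. Evidence for this is limited, so we will check directly.

Aliquots from across the sampling period will be frozen before pooling. After one cold precipitation and no evaporation, they will promptly undergo high-resolution LC-MS beside the concentrates, and derivative-to-parent ratios will be compared. Any confirmed derivative unique to fresh aliquots will be recorded as circulating but unquantified, with its product flagged as possibly overestimated.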